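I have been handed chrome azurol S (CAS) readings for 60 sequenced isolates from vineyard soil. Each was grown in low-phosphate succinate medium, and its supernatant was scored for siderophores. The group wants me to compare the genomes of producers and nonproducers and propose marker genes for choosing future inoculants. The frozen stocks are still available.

My markers depend on those labels, and some "nonproducers" may simply produce little on succinate. Glucose can hide other strains, so switching would not settle it. Before comparing genomes, I will regrow everything on each separately, adding benzoate as a third condition if feasible, and label isolates by their highest titer. Scarce phosphate can also cost over half the yield. I will try full strength on several isolates and keep it if it helps, diluting supernatants and blank fivefold in water to limit interference with the dye.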